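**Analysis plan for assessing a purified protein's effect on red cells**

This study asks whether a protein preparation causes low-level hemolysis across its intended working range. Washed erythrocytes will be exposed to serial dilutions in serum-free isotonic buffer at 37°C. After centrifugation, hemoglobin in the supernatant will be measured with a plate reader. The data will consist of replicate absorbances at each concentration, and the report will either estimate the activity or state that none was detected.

**1. Definition of zero.** All estimates will be referenced to cells incubated with bovine serum albumin (BSA) in the preparation's own buffer. Protein-free buffer, including dialysate, can permit appreciable lysis that is reduced when protein is present. Using it as zero may subtract more background than the test wells contain and so conceal activity.

**2. Matching.** Every dilution will have an equimolar BSA control. Where molecular weights differ widely, an equal-mass control will also be included.

**3. Measurements.** Test, BSA, buffer-only and full-lysis conditions will be run together. A time-zero supernatant will establish how much hemoglobin was already free.

**4. Primary outcome.** Percent hemolysis will equal 100 × (A_test − A_BSA) / (A_full − A_BSA), where each A is a mean absorbance and the BSA value belongs to the corresponding dose.

**5. Background.** Buffer-only results will be presented separately. Their excess over BSA, as a fraction of full lysis, approximates the error a buffer baseline would introduce. Test readings below buffer will be noted as suggesting protection. Support for this approach is observational and establishes neither a typical error nor an optimal BSA concentration, so the gap will be measured in each run.

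**6. Repeats.** If BSA readings increase substantially from time zero, we will titrate BSA, obtain fresher cells or reduce the incubation time. Any experiment using carrier BSA throughout will also be performed without it, because albumin inhibits some lytic agents by binding them.

**7. Small positive results.** A modest elevation over BSA may reflect inferior protection. Attributing it to lytic activity will require dose dependence and confirmation with a second inert protein, an inactive mutant or a competing ligand.

**8. Negative results.** A finding of no detectable hemolysis will require a valid BSA comparison. Without one, a result equal to buffer will be described only as not exceeding buffer, and the run will be repeated.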